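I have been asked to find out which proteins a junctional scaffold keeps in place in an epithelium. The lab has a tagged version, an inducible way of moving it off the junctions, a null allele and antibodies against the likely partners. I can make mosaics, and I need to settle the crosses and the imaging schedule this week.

Ordinarily I would expect removal to mimic the null and an untagged copy to rescue, but both expectations can understate a sudden loss. Mutant tissue may have adapted, and abruptly extracting tagged molecules can disrupt complexes even with normal protein around.

So the cross that retains untagged scaffold counts as an experiment. I'll run it beside the null background, vary the dosage, and stain to see where the untagged pool ends up. The precedent is just one scaffold in one tissue, which makes that check necessary.

The schedule matters most. A partner could leave and be back an hour later, so I'll induce fast, fix the moment induction ends, and continue hourly.

I can't trust the cells next door either, because release can travel. I'll read cytoplasmic signal in equal circles away from membranes, stepping outward on every side until it reaches baseline. Those distant cells become my reference, with one average per animal.

Before naming any partner, I want induction controls, a second removal tool, steady partner totals and otherwise intact junctions.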